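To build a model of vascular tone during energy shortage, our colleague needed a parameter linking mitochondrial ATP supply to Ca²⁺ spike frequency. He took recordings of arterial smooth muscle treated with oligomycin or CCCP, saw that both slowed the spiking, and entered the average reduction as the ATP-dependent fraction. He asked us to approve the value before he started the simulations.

Spikes lost under oligomycin can reflect increased reactive oxygen species (ROS) as well as reduced ATP, while CCCP may act through depolarization. His parameter could therefore greatly exaggerate ATP dependence. Before fitting, he should record both drugs and vehicle with and without the antioxidant MitoTEMPO (10 µM), calculate 1 − after/before per animal, and confirm that it prevents any rise in total ROS and superoxide. Inhibition that MitoTEMPO removes should stay out of the ATP term, and assigning the remainder requires ATP measurements. Published findings conflict, so he must establish the rescue in his vessels.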